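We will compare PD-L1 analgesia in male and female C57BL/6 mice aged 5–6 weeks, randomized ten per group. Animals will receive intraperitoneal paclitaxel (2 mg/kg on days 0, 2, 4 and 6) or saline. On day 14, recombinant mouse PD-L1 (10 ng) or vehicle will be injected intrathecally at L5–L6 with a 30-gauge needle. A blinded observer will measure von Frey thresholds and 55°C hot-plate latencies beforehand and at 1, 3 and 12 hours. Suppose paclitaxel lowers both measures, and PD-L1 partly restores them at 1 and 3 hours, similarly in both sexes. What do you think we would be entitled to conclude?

Ten nanograms sounds small, but it is roughly 0.2–0.4 pmol, depending on the construct. In about 40 µL of cerebrospinal fluid, that gives roughly 5–10 nM, and more near the injection site. The fluid turns over in about two hours, so a local effect at 1 and 3 hours that fades by 12 is reasonable. Paclitaxel neuropathy lasts weeks, making spontaneous recovery far too slow to explain it.

Four hot-plate exposures could shift latencies through learning, and 55°C leaves a fairly narrow window, with baselines of roughly ten seconds. However, vehicle animals share that schedule, you have resolved the paclitaxel deficit, and von Frey agrees. Partial recovery also argues against an assay ceiling making the sexes look alike.

With ten per group, the 95% interval on the sex difference in treatment effect is roughly ±1.3 standard deviations, so a moderate difference could go unnoticed.

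Provided the improvement is relative to vehicle, you can conclude that 10 ng of intrathecal PD-L1 transiently and partly relieves paclitaxel-induced mechanical and heat hypersensitivity in young mice of both sexes, with no sex difference detected at this dose. Report the sex-by-treatment interaction with its interval, since the result does not establish exact equivalence or a shared mechanism.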